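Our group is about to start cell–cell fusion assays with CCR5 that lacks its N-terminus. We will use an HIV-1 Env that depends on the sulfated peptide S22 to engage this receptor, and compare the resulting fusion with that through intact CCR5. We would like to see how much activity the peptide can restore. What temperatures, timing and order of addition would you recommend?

Add 200 μM S22 at the moment you combine the cells. Keep it present for 2 h at 27°C, then incubate for 2 h at 37°C.

The early addition matters most. For at least one Env, this schedule brings fusion close to the intact-CCR5 level, severalfold above direct coculture with peptide at 37°C. Letting the cells pair first and supplying S22 for the closing 30 minutes gives roughly the no-hold result. The slow step might be peptide loading onto Env or engagement of the receptor, but the timing advice holds either way.

Take 27°C as your working temperature. It is supported over the 18°C used with intact CCR5 by signs of better receptor engagement with an adapted Env, though its superiority for peptide rescue has not been shown.

On your first run, include direct 37°C coculture at the same dose and no-peptide wells for both schedules, since Envs and receptor densities differ. Make the hold routine if it clearly improves peptide-dependent fusion, and leave it out if it does not.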